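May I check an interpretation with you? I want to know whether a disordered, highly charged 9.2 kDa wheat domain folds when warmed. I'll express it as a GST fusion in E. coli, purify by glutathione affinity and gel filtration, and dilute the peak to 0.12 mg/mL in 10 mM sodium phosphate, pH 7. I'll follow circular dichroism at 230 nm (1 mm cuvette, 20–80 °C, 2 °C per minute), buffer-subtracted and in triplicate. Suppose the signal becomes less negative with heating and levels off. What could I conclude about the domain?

If this experiment gave a smooth, reproducible curve and a wrong conclusion, the fault would have to be something that every replicate shares and the buffer blank lacks. The purification supplies a candidate, because it includes no cleavage step. Glutathione affinity and gel filtration both deliver the intact fusion, so the cuvette contains about 26 kDa of GST for every 9.2 kDa of wheat domain.

GST therefore makes up roughly three quarters of the protein. It is also substantially helical, whereas a disordered chain gives only a weak signal at 230 nm, so its share of the starting signal will be greater still. GST unfolds at roughly 50–60 °C, well within the scan, and its loss of helix would make the signal less negative before levelling off. Formation of helix in the wheat domain would move the signal the other way, and could easily be hidden beneath that larger change.

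Aggregation could also weaken the signal, through scattering and loss of protein from the beam. The low concentration, low salt and charged domain should limit this, but GST commonly aggregates once unfolded, so it may affect the amplitude and plateau. A rising detector voltage or failure to recover on cooling would suggest it. However, GST unfolding would produce the described curve even in a perfectly clear sample.

The curve would most likely report GST denaturation, and would not establish whether the domain folds. The tag should be cleaved and removed, or replaced with a small one, before repeating the scan. Full spectra from about 190 to 260 nm should then be recorded cold, hot and after cooling. A weakening minimum near 200 nm with a growing negative signal near 222 nm would be compatible with folding, although a gradual, nearly linear change is common in disordered chains as they lose polyproline II structure.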